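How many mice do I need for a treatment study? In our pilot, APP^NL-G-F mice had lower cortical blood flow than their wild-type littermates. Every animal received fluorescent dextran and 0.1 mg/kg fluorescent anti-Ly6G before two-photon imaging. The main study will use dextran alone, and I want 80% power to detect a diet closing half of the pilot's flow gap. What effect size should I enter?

Your pilot flows came from mice whose neutrophils were already binding antibody. Even this non-depleting dose can raise flow in amyloid mice, probably by weakening adhesion, while wild-types have few stalls to release. Identical injections therefore probably narrowed your gap, which would inflate your calculated sample size.

Measure the gap and its variance in age-matched mice without antibody, and enter half that gap. Sample size scales with the inverse square of the difference. Evidence is thin and laboratories disagree, so check by then giving both genotypes antibody or vehicle and remeasuring.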